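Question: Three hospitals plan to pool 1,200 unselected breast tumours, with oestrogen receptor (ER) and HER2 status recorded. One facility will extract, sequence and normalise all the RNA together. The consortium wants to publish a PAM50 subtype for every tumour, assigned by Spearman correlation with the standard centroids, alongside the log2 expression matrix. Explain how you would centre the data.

Model answer: Differences between hospital sequencing pipelines would be the usual concern, but one facility handles everything.

What needs thought is that a baseline chosen once feeds into every result. Checks sharing that baseline cannot show how much depends on it. Judgements of attractive facial weight similarly agree across rater groups but differ, for no known reason, between photographs and 3D models. Here the fixed ingredient would be the conventional random reference subset, and we could publish as definite some labels that a reader's own draw would overturn.

Even large ER-matched subsets give about 5% disagreement, because many tumours lie almost equally close to two centroids. I would therefore use medians from, say, 400 tumours, 60% ER-positive, only for a first classification. Next I would calculate gene means within each subtype across all 1,200, and average them equally so that common subtypes cannot dominate. Subtracting this reference from the original log2 values and reclassifying should leave about 1% disagreement. I would verify that from ten random starts and flag any tumours that still switch.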